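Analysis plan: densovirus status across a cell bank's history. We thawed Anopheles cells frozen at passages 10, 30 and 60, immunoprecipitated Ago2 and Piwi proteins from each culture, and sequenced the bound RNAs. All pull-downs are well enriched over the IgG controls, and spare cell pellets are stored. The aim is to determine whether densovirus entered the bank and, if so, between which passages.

Each passage will be classified by direct testing of its pellet. Dating entry from the first appearance of viral reads would be unsound, because pull-downs recover only what the silencing machinery has loaded. Persistently infected cells can make essentially no densoviral small RNAs, even when related cultures make plenty. The frequency of such misses is unknown.

We will run RT-PCR on random-primed cDNA from total RNA, targeting two viral regions and ribosomal protein S7, with positive, water and no-reverse-transcriptase controls. Untreated, DNase-treated and RNase-treated aliquots will be compared. Products that survive DNase and need reverse transcriptase will be scored as transcripts, and those that survive RNase as DNA.

Both viral targets must agree. If antisense piRNAs cluster in one segment, we will also amplify outside it, since an integrated fragment could give a product.

Bound RNAs will be reported as a separate outcome. Any passage lacking both viral reads and a valid direct test will remain undetermined, however good its enrichment, and will not be used to date the virus's arrival.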